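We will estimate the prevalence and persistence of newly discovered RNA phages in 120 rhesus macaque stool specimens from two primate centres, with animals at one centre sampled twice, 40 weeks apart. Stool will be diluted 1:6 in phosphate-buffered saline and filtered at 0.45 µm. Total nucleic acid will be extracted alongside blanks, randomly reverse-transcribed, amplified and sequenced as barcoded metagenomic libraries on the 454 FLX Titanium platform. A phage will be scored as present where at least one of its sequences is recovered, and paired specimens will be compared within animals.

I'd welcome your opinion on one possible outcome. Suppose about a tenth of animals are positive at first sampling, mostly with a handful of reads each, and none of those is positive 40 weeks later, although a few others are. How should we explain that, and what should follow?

Tracking persistence by shotgun sequencing works well for abundant gut DNA phages. It relies on a resident phage contributing enough reads that a zero means something. These RNA phages lack that property: their genomes are only a few kilobases, they compete with both DNA and RNA in a total nucleic acid extract, and even the positives yield only a handful of reads.

The main risk is therefore that continuing carriage is scored as loss. Under ideal sampling, a phage expected to give three reads is missed about 5% of the time, but a threefold fall in its share raises that to 37%, and a tenfold fall to 74%. Such shifts are ordinary given changes in host bacteria, background nucleic acid and library depth. Random amplification adds further variation, since several reads may descend from one molecule. Animals positive at first were also probably caught near a peak, so they would tend to fall below detection later while others rose above it. This is enough to produce the whole pattern without any clearance.

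The lack of overlap also carries little weight. If roughly 40 animals were paired, about four would start positive. Even if every animal carried the phage permanently, with a one-in-ten chance of detection each time, all four would be negative at follow-up about two-thirds of the time. True turnover is plausible for lytic phages, but predicts the same observation.

The result should be reported as intermittent detection near the assay's limit, with a tenth being a minimum prevalence that probably understates carriage. Persistence cannot be judged without a more sensitive test. Phage-specific RT-qPCR should follow on all specimens, including sequencing negatives, with a spiked RNA control and a measured detection limit. Positivity at both dates with closely matching amplicon sequences would support persistence or re-exposure to the same strain, whereas clear positives becoming negative would support transient carriage.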